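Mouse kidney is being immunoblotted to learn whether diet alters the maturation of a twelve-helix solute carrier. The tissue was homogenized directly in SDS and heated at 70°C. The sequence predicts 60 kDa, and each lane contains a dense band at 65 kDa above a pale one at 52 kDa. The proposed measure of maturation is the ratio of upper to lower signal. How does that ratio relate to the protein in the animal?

Run a cold, mild extract beside the heated one before interpreting any ratio. The reason follows from how the bands arise.

First, apparent mass depends on SDS binding, which is atypical for hydrophobic helices. A glycosylated monomer can therefore appear below its predicted mass.

Second, these helices can stick together irreversibly during SDS extraction and heating, even at 65°C. The aggregate need not run at a multiple of the monomer. If it runs a quarter higher, a 52 kDa monomer gives 52 × 1.25 = 65 kDa, just where a glycoform would seem reasonable. That spacing rests on limited evidence, so establish it for your own protein.

Third, aggregation consumes monomer and can take most of it. Thus an aggregate should rise as the monomer falls with harsher handling, whereas a form made in the kidney should also appear after gentle handling.

To distinguish them, freeze-thaw homogenized tissue with protease inhibitors and pellet membranes (100,000 g, 30 minutes, 4°C). Solubilize overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Respin, and give the supernatant a night at room temperature in reducing SDS sample buffer. If this preparation favors the lower band, the original ratio probably reflected handling.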